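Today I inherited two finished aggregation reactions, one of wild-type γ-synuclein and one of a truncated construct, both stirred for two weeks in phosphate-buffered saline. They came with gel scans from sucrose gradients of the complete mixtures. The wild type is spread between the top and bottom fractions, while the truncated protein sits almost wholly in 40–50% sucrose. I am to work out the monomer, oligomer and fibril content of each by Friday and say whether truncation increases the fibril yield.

Ordinarily I would sum the deep bands and label them fibril, but that would sweep in any dense oligomers, which can settle in the same layers. The apparent effect of truncation could then be extra oligomer. Imaging those layers won't give me mass proportions.

What distinguishes dense oligomers is that they resist pelleting in plain buffer. My fibril number must therefore come from that spin, with the gradient afterwards sorting whatever stays up. Stopping after the spin would only tempt me to call oligomers monomer.

I'll resuspend both reactions by pipetting, with no sonication, and hold some back for totals and comparison gradients. A known volume of each gets 100,000g for 30 minutes in its saline buffer. I'll draw off the supernatants and use densitometry to get s, the supernatant concentration over the unspun concentration.

The supernatants go directly onto 10–50% sucrose steps for 4 hours at 113,000g. I also need tubes for the unspun reactions, fresh monomer and preformed fibrils. Every fraction, bottom included, goes on SDS-PAGE and is corrected for its volume. Fresh monomer sets the boundary, probably at 10% sucrose, and m is the portion of recovered supernatant protein within that zone. Anything deeper is oligomer, light at 20–30% and dense at 40–50%.

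That makes my percentages 100 × (1 − s) for fibril, 100 × s × m for monomer and 100 × s × (1 − m) for oligomer.

Their sum proves nothing, so I'll check recovery against the load. I'll also compare negative stains of the bottom fractions with and without pelleting. Surviving short fibrils would mean spinning longer and confirming clearance of the fibril control. If a pellet isn't plainly fibrillar, I'll write "pelletable material".

Fragile or small oligomers may end up in my monomer column. The precedent is largely one variant, and close relatives can differ, so I won't presume either answer.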